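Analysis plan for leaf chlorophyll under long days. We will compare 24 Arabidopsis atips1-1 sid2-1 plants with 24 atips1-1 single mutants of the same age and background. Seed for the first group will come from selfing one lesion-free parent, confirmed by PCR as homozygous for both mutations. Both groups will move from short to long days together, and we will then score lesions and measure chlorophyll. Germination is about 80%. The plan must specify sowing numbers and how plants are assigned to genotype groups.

Assign every plant to its genotype group by seed lot, and sow about 40 seeds per group, which comfortably covers germination losses. No segregation allowance or individual genotyping is required.

Assignment takes more work when the parent is heterozygous for sid2-1. A single copy of that normally recessive mutation prevents visible lesions in atips1-1, so about three quarters of such a family look clean, and only a third of those are double homozygotes. Sorting by appearance would then mix two genotypes, and a recessive ratio would overstate the supply of lesioned plants threefold.

Our parent is homozygous at both loci. Each of its gametes carries both mutations, so every selfed offspring is a double homozygote. With no heterozygotes in the family, the effect of one copy has no bearing on the numbers or the labels.

We will select 24 seedlings at random from each lot before induction and intersperse them on the same shelf. We will report lesion frequency for each group and the difference in mean chlorophyll, with its confidence interval, treating each plant as one replicate.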